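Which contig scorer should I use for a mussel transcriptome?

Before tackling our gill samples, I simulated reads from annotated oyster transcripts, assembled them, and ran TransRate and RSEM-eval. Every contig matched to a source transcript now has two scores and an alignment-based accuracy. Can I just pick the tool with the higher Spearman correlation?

Best answer: Not yet. An accurate contig contained in a longer one can lose its reads to that contig and score at the bottom. Your accuracy measure ignores redundancy, so a pile of these can decide the winner.

Calculate both correlations on all matched contigs. Then remove every contig that either tool puts at the bottom (TransRate's minimum or, provisionally, RSEM-eval at or below zero, checked against assigned reads) and recalculate. The order can reverse. Report both comparisons, since the filtered one selects on the scores under test, and name a winner only if they agree.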